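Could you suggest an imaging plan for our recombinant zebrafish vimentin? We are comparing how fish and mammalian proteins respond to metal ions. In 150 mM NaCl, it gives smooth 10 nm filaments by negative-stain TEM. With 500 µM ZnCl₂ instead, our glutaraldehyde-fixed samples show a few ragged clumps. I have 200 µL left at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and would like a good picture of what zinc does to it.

The usual next step is to make more grids, but grids can look almost bare even when zinc has assembled vimentin into huge bundles. These probably attach poorly or wash away, although that explanation is untested.

Instead, assemble the protein where you will view it. Mix 5 µL of your stock with 5 µL of 1 mM ZnCl₂ on a glass slide. Add a coverslip, leave it for 15 minutes at room temperature without drying, and search wide fields by differential interference contrast. Do not wash it. Make companion slides with 2.5 mM final zinc, 150 mM NaCl, no salt, and zinc alone. Confirm that any fibres contain protein by fluorescence, using one part FITC-labelled vimentin to four parts unlabelled.

Bundling is best documented for hamster vimentin, so check the fish protein independently. Spin a parallel reaction at 100,000 × g for 30 minutes and run both fractions on a gel. Mostly pelleted protein would suggest that your grids missed the product. Keep TEM for the NaCl filaments, which light cannot resolve.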